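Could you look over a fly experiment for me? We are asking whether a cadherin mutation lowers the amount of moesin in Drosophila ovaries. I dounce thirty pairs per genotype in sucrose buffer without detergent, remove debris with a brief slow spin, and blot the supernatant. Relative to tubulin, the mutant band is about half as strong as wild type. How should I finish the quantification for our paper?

Without detergent, even a gentle spin can bring down plasma membrane and the proteins bound to it, and the share that sinks can depend on genotype. Your mutant could contain just as much moesin, with more of it in the discarded debris. Tubulin would not reveal that.

Start by boiling equal numbers of ovaries in SDS sample buffer and blotting them uncleared. This measures abundance.

Then dounce matched ovaries as before, reserve some input, and spin the remainder at once, noting the g-force. Bring the pellet to the volume of its supernatant, boil both in sample buffer, and load equal volumes, since equal protein masses would distort the proportions. The pellet signal P and supernatant signal S should add up to roughly the equivalent input. For each genotype, calculate the pelleted share, p = P/(P + S).

Report less moesin only if the uncleared total falls. If the total holds and p rises, report redistribution. Both can happen together. The warning comes from limited work in worms, so establish p in several independent ovary preparations.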